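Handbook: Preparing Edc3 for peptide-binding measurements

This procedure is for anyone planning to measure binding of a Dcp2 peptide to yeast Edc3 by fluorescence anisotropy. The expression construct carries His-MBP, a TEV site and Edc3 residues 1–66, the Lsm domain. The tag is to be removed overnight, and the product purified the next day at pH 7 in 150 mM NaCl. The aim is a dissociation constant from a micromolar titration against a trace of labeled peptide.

A hasty reading of the name Edc3 would mark this prep for arginine and same-day handling, adding an unnecessary solute to a binding measurement. That care belongs to the full-length yeast protein, which condenses below 1 µM. Its condensates resist salt and glycerol as far as screening goes, and they dissolve in arginine more easily at one hour than after a day.

This construct ends at residue 66. It is a small folded domain without the long disordered linker or the dimerization domain, and on its own it does not condense at these assay concentrations. The ordinary procedure applies.

1. Add TEV protease and dialyze overnight at 4 °C into the pH 7 buffer with 150 mM NaCl. This removes imidazole while cleavage proceeds, and there are no condensates to age during the wait.
2. Run samples from before and after digestion on a gel suited to small proteins. A domain this short can run off a standard gel.
3. Pass the digest over nickel resin and collect the flow-through. The resin retains His-MBP, uncut fusion and His-tagged protease.
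4. Run size-exclusion chromatography in the assay buffer. This removes remaining contaminants and avoids a buffer mismatch in the titration.
5. Concentrate with a 3 kDa cutoff membrane, spin, and measure the protein in the supernatant. The fitted affinity is only as accurate as that concentration.
6. Titrate the domain against a fixed amount of labeled peptide, including a peptide-only sample. This supplies the unbound baseline.
7. Let the samples equilibrate, read the anisotropy, and fit a single-site binding curve. Use the quadratic form if the peptide concentration approaches the dissociation constant, because binding then depletes the free protein.

Cleave overnight as planned and measure binding in the usual salt buffer, without arginine.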